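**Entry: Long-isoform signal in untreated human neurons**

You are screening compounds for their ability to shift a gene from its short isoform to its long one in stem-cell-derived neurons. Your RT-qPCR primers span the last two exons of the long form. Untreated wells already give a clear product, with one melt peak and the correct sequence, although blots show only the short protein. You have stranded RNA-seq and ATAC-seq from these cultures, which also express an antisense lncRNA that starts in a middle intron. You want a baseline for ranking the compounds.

**Possible cause.** The lncRNA's promoter may fire in both directions. Its sense product can splice an unannotated first exon onto the gene's remaining exons, giving exactly the same amplicon as the long mRNA. Melt curves, sequencing and strand-specific reverse transcription cannot separate them. The extra signal raises the baseline and makes effective compounds look weak.

**Remedy.** Moving the forward primer, in step 3, matters most.

1. Locate the short isoform's terminal exon and the ATAC peak at the lncRNA's start.
2. Look for sense reads resuming beside that peak and splicing into the gene. Treat all later exons as shared with that RNA. If coverage is too thin to judge, assume they are.
3. Put the forward primer upstream of the internal promoter, in the host gene's direction, and amplify across a junction absent from the short isoform. Placing the reverse primer in an exon beyond the promoter also shows that transcription passed through it.
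4. Require a spliced product, since antisense transcription can run beyond its annotated end.
5. Run the old and new assays against a calibrator that expresses the long isoform. For each, calculate Q = E^(Cq of calibrator − Cq of sample), where E is the amplification factor per cycle. A much larger Q from the old assay suggests internal initiation.
6. Confirm by 5′ RACE or with a primer in the new first exon, and check protein size in treated cultures.

**Limits.** This behavior is known from Trdn in mouse heart, so your locus needs its own check. If no internal sense RNA is made, the original primers are suitable. If an intermediate isoform shares the new junction, establish the full-length form by long-range PCR, long reads or protein data.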